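What ends up in a sample that has passed every test of identity? Neuroscientists collect astrocytes, the brain's support cells, with a stain called ACSA-2. Accepting everything above background also brings in neuronal and blood vessel RNA, possibly because scraps of astrocyte membrane cling to other material. Foreign genes then enter the astrocyte profile.

Immunologists recognise type 2 dendritic cells by several surface proteins at once. In cultured mouse marrow, precursors wear the same combination and swallow far more antigen, making dendritic cells look hungrier than they are. The mechanisms may differ, but both rules admit strangers and credit their properties to the target.

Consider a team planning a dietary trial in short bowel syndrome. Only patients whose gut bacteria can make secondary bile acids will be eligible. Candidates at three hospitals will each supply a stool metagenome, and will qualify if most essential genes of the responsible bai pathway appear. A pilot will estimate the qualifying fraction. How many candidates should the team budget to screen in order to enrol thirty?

That budget rests on a marker rule being exclusive in an abnormal community. The gene checklist is the team's stain, producers are the wanted cells, and the strangers are probably bacteria with related enzymes. Here no single stranger even needs the full set, since sequencing pools everybody's genes. The pilot would overstate eligibility, too few screens would be funded, and the trial would enrol people without the pathway.

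In short bowel stool, baiA, baiB, baiCD, baiF and baiH can all be detected where secondary bile acids are almost absent. The pilot should instead be scored on baiE, with baiG and baiI as supporting evidence that a real producer may lack. References should span known producers, including uncultured Oscillospiraceae, or eligible people will be missed. Looser matching is no substitute, because it can accept baiE-like genes from outside complete operons. As this rule lacks independent validation, the team should confirm pilot calls by measuring deoxycholic and lithocholic acids, then divide thirty by the confirmed fraction and allow extra for refusals.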